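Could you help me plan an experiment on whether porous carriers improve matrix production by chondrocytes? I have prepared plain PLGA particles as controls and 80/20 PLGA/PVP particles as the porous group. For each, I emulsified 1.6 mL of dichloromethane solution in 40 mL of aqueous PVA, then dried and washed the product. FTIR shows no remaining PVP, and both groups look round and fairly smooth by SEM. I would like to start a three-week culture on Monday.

A culture started now could wrongly suggest that porosity makes no difference, because the cells would meet nearly smooth surfaces in both groups. A clean FTIR spectrum tells you the PVP has gone, but it cannot tell you that pores were left behind.

The likely cause is your oil volume, which is 4% of the bath. With this blend, pores become small or disappear from 3% upward. They reach micron scale around 2–2.5%. Avoid cutting back to below dichloromethane saturation, about 1–1.5%, since pores are submicron at 1%.

First, remake the particles with oil volume = 0.02 × bath volume, or **0.8 mL in 40 mL**. Use 200 g/L total polymer in dichloromethane, with 85:15 PLGA of 0.6 dL/g and roughly 3.5 kDa PVP. Inject into 0.5% w/v PVA and mix at 10,000–13,000 rpm for one minute. Let the solvent evaporate overnight at room temperature, then freeze-dry, leach the PVP and collect the 40–100 µm sieve fraction.

Second, verify the window, which has limited support and may shift with your polymer grade, concentration, mixing or evaporation. Make companion batches with 0.6, 1.0 and 1.2 mL, changing nothing else. Measure SEM pore diameters on several particles from each, and repeat the FTIR.

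Third, once 2% is confirmed, keep it fixed and set pore size through composition. Use 70/30 PLGA/PVP for several microns, or move toward 40/60 for ten or more. You can open pores further with 0.5–3 minutes in 0.25 M sodium hydroxide and ethanol (30/70 v/v), followed by fiftyfold dilution in water. Five minutes risks destroying the cores, and etching is unlikely to save your present stock.

Finally, process the controls identically and count cells per particle after seeding, so that you can separate better attachment from greater matrix production per cell. Then begin the long culture.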